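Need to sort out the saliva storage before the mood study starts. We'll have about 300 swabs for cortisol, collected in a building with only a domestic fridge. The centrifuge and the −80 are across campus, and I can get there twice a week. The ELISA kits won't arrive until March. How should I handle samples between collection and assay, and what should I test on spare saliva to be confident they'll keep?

Refrigerate the swabs straight away, then spin and freeze them on your twice-weekly trips. Salivary cortisol is robust, so three or four days at 4 °C is fine, and it will keep at −80 °C well beyond March.

Use synthetic swabs validated for cortisol, all from one lot. Keep them capped at the back of the fridge with a min/max thermometer, and carry them over on cold packs. Spin at about 1,000 to 1,500 g for 5 to 15 minutes, following the swab maker's instructions, and freeze two aliquots in screw-cap tubes with freezer-proof labels. Log collection and freezing times. If you'll be away over a week, freeze the swabs whole at −20 °C.

For the test, take saliva from five or six people, mixing morning and evening collections to cover the range. Split each sample across swabs and freeze after zero, two, four and seven days in that fridge, adding one aliquot with an extra freeze and thaw. Everything can wait at −80 °C for your first plate in March. Agreement within about 10 to 15% of day zero, with no downward trend, is reassuring. For an answer before you start, borrow wells from a neighbouring lab.

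At assay, thaw, mix and spin again to pellet mucins. Run duplicates, keeping each participant on one plate and balancing groups across plates. Budget for nine or ten plates.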